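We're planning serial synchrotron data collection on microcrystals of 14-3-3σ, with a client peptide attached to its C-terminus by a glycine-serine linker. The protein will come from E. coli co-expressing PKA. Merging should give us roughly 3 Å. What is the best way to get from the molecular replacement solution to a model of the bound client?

Trace the tail before docking the client. Limited structural evidence indicates that the linker can fill a neighboring groove backwards, with a serine at the phosphate pocket, which a copied complex would conceal.

In a peptide-free map with symmetry mates displayed, count from the conserved C-terminal tryptophan as zero to each pocket. Exclude residue n if the alpha-carbon distance exceeds 3.8 × n Å; short distances cannot exclude later residues. Where density fades, refine client and linker candidates identically in both directions and compare omit maps. Keep the client wherever it traces forwards.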